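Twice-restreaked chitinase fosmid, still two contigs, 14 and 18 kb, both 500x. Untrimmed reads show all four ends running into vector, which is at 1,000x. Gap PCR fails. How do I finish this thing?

There is probably no gap to close. Your best fit is one fosmid carrying two separate inserts and two copies of the vector, in the order vector, 14 kb insert, vector, 18 kb insert. That explains the four junctions and the doubled vector coverage. Assuming an 8 kb vector, it totals 48 kb, just right for lambda packaging. The assembler collapses the identical vector copies, and your PCR fails because it has to cross an entire backbone.

The less likely alternative is two separate fosmids at equal abundance. However, at about 22 and 26 kb they would be too small to package efficiently, and they should tend to segregate during restreaking.

To confirm the structure, use one of these:

- Nanopore sequencing is the most direct test. Prepare the DNA gently and look for individual reads running from one insert through a whole vector into the other. Check the raw reads, since an automated plasmid assembly may also collapse the repeat.
- Retransforming a little DNA is the cheapest. Test about ten colonies with one PCR specific to each insert. A single molecule should deliver both inserts together, whereas separate fosmids will split up.
- A digest works if you pick an enzyme that cuts once in one insert and nowhere else. A single molecule gives one 48 kb linear band on a pulsed-field gel. Avoid enzymes that cut the vector, because both arrangements give the same fragments.

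Either way, you can treat each contig as a complete insert once you have trimmed the vector and checked that reads map evenly across it. Report them as two sequences from one clone, and don't join them or infer a shared gene neighborhood, because they may come from different organisms.

Then find which contig carries the chitinase and subclone the gene with its upstream region to confirm activity. If its cluster runs into vector, screen the library by PCR for an overlapping clone to get the rest.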